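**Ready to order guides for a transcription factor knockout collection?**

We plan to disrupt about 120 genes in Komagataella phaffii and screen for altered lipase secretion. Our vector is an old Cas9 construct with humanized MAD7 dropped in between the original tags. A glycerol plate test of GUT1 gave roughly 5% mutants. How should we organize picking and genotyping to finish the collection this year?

Your workload may hinge on those tags. A leftover SV40 nuclear localization signal can hold MAD7 to a few percent disruption, whereas one C-terminal signal from K. phaffii Set7 may deliver ten times that. Before scaling up, cross both signals with a few MAD7 coding sequences, recording GUT1 disruption and transformant yield. Don't count on yeast-optimized codons, which can ruin both.

The ranking is thinly tested, so pilot the best pairing on several real targets and size your picking from those. Many genes may still resist editing, so use Cas9 if your license and sites allow.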